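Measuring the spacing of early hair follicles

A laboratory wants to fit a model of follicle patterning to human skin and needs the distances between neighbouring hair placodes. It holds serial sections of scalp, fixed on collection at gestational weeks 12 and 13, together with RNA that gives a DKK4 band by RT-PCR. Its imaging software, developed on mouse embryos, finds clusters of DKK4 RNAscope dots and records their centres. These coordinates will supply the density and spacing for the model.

Hair placodes in uncultured human fetal skin show essentially no DKK4 staining, although they express other WNT targets. The software would therefore miss real placodes and calculate spacing from stray dots. The PCR band offers no protection, because amplification reveals transcripts too rare to see in sections.

Obtain the coordinates from another marker. Hybridise for EDAR, FGF20 or SHH, match each positive focus to the epidermal morphology, and follow it through the series so that it is counted once. Calculate density and nearest-neighbour distances from those centres.

If the model also needs the distribution of DKK4, validate that probe. Keep fresh human skin on filters for about 20 hours at 37°C in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. It should stain clearly above a vehicle control, which becomes weakly positive through culture alone. Blank native placodes can then be recorded as below detection. Evidence for this species difference is limited, so confirm it in your specimens, and do not treat it as proof that DKK4 has no function.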